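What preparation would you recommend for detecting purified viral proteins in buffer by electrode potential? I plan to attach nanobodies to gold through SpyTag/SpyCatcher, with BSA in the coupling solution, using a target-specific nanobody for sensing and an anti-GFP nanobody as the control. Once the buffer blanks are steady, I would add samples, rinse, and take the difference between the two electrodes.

Add one overnight step. After coupling, rinse both electrodes with coupling buffer and 1× PBS, then store them at 4 °C in 10 nM lysozyme in 1× PBS until morning.

BSA alone doesn't stop nontarget proteins from raising the anti-GFP electrode's potential, although they apparently rinse off. Steady blanks say nothing about this, since they lack protein. Real binding lowers the sensing potential, so subtracting the control's rise can create or enlarge a signal. The soak suppresses that rise while the sensor still detects its target. Run your samples the next day, and examine both traces before taking their difference.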